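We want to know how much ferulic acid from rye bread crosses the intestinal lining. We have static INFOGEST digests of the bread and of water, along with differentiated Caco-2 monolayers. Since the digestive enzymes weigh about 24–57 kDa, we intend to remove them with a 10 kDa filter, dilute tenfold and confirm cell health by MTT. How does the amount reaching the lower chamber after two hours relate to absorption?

Whatever reaches the lower chamber has passed either through cells or between them:

Measured transport = transport across an intact layer + extra leakage.

The measurement therefore reflects absorption only when extra leakage is small. MTT cannot establish that, because living cells can have open junctions. Transepithelial electrical resistance (TEER) tracks those junctions, and 10 kDa filtrate lowers it sharply at 1:10 even without intact enzymes.

It follows that more must be removed. Centrifuge the digests, pass the supernatants through 3 kDa membranes, sterile-filter and dilute 1:10, which generally preserves resistance. Retention of bile micelles or enzyme fragments is an untested explanation. Whether 1:5 works depends on the food.

Each insert starts at its own resistance, so take after/before ratios. Washing also changes resistance, so divide by the medium-only ratio:

Normalized TEER (%) = 100 × (treated after/treated before)/(control after/control before).

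Require 80% for both this and viability, diluting further otherwise. Filtration may also remove analyte, so assay ferulic acid before and afterward. Because laboratories report mixed outcomes, pilot both digests for your two-hour exposure.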